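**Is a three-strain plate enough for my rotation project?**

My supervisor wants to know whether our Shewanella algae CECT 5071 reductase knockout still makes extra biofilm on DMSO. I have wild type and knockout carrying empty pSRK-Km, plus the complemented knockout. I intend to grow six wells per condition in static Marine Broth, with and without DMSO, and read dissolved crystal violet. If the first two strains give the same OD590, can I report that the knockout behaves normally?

**Best answer**

No. In that strain and medium, empty pSRK-Km raises baseline biofilm enough to hide the roughly twofold, reductase-dependent DMSO response. You need plasmid-free wild type and knockout on the same plate.

Grow all five strains in 200 µl static cultures for 24 h at 30 °C, with and without 35 mM DMSO. Use strip plates so that you can see the walls. Stain with 0.2% (w/v) crystal violet and photograph bottoms and rings separately. Only then dissolve the dye in 30% (v/v) acetic acid and read OD590.

By eye, DMSO adds biofilm to the bottom, whereas plasmid carriers build a heavy ring at the liquid surface. Dissolving pools the two, so the ring probably drowns out the response. The plasmid or its additives could instead weaken the response itself, but the plasmid-free pair reveals it either way.

That pair won't repair your complementation comparison, and photographs won't give an effect size. Report the knockout's phenotype from the plasmid-free totals, comparing each strain's fold change with DMSO.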